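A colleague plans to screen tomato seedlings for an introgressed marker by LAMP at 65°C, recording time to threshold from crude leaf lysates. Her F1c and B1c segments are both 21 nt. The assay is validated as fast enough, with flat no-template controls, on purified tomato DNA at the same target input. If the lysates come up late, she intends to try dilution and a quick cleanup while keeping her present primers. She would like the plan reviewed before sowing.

The plan is sound. Stems of 21 nt deserve a second look when a primer set is itself slow or gives signal without template. In that situation, shortening F1c and B1c together from their 5′ ends often gives a faster or cleaner reaction. But a slow or noisy set shows those faults on purified DNA too, and hers is fast and clean at the same input. A delay confined to lysates lies with the samples. Shorter stems would remove no inhibitors, could perform worse, and would oblige her to validate the assay again.

She should work on the preparation in the usual way.

1. Prepare lysates from several plants known to carry the marker, using a fixed punch size and buffer volume so that each contributes a similar amount of leaf.

2. Test each lysate neat and at fivefold and tenfold dilutions, in triplicate. Include purified positive DNA, no-template controls and an extraction blank in the run.

3. Add equal amounts of purified positive DNA to water and to lysate from a plant lacking the marker. A later signal in the lysate shows inhibition, though it does not identify the substance responsible.

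4. If the lysate inhibits, choose the smallest dilution that restores acceptable timing and still detects every known carrier. Dilution also removes target, so use a bead or column cleanup if carriers begin to drop out.

5. If the spiked lysate runs on time but carrier lysates are late, improve grinding or lysis to release more DNA.

6. Confirm the chosen preparation on fresh carriers and noncarriers, and write down the tissue amount, volumes and timing for the screen.

She should go ahead with her existing primers and use the simplest preparation that passes those checks.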